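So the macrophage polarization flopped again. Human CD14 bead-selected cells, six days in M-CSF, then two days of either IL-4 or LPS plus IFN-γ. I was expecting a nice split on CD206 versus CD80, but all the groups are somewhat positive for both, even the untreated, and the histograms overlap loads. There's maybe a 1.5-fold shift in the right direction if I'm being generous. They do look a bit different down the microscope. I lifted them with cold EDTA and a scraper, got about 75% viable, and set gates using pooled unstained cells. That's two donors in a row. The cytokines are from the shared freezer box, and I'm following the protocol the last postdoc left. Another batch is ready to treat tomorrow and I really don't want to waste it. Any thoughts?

My best bet is that the readout is hiding polarization, with tired cytokines a close second. M-CSF macrophages already express CD206 and some CD80, so expect shifts rather than a clean split. Treat tomorrow, with changes that cover these causes.

1. Background may be compressing the shifts. Macrophages bind antibodies through Fc receptors, and their autofluorescence changes with treatment, so pooled unstained cells mislead. Use human Fc block for ten minutes, titrated antibodies and a viability dye. Run unstained and fluorescence-minus-one controls per condition, and compare background-subtracted medians. Neither control reveals an antibody's nonspecific binding, which may survive Fc block on cells rich in the Fc receptor CD64. To check yours, block a duplicate tube with purified human IgG plus Fc block for 15 minutes at room temperature, then stain without washing. Keep both if the shared signal falls and the groups separate better. If you can borrow them, add CD209 or CD200R for IL-4, and CD38 or CD64 for LPS plus IFN-γ (blocking can dim some CD64 clones).
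2. The shared cytokines may have lost activity through repeated thawing. Get fresh or recently proven aliquots today and confirm they're human, since mouse IL-4 and IFN-γ won't work. Use 20 ng/mL IL-4, or 20 ng/mL IFN-γ plus 100 ng/mL LPS, and run one well of each with the old stocks.
3. Scraping may be adding sticky, damaged cells and losing the most adherent ones. Try Accutase for 10 to 15 minutes at 37°C on a spare well, comparing staining with your EDTA method because it can reduce some markers. Aim for over 85% viability.

The quickest way to separate these is a readout that needs no lifting. Save supernatant at 24 hours for a TNF or CXCL10 ELISA, and lyse a spare well per condition for qPCR of CXCL10 and CCL17 or ALOX15. Strong induction with flat flow points to staining or harvest. A response only to fresh stocks points to the freezer box. If wells are short, prioritize untreated and fresh-stock conditions, and freeze their supernatants.

If even fresh stocks do nothing, check whether your untreated cells are already making TNF, then try new serum and M-CSF lots with the next donor.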